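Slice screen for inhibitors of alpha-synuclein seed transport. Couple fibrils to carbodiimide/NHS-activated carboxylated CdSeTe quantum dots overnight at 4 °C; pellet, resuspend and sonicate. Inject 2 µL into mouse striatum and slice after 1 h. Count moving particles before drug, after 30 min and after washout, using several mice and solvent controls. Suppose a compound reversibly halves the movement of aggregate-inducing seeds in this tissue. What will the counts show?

I first wonder whether the labelled particles still represent active seeds. Coupling modifies lysines, and a bulky dot could cover part of a fibril. But the fibrils are already assembled, templating occurs at their ends, and sonicating after coupling exposes fresh ends. Moreover, movement at this stage depends mainly on vesicles and motors, with no need for templating. To hide the drug's effect, labelling would have to divert most particles into a different transport pathway, which seems unlikely. A seeding assay against unlabelled fibrils would be a reasonable confirmation.

I also consider whether slice rundown could imitate inhibition. It would need to halve movement within 30 minutes, in which case solvent controls would also fall and washout would bring no recovery. Quantum dots resist bleaching, so fading should contribute little.

I therefore expect moving-particle counts to fall to roughly half of baseline with the compound, relative to solvent controls, and to return towards control levels after washout. Recovery may lag as drug leaves the tissue. If the compound halves speed instead of the number moving, the fall in counts will depend on my movement threshold, so I would record velocities too.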